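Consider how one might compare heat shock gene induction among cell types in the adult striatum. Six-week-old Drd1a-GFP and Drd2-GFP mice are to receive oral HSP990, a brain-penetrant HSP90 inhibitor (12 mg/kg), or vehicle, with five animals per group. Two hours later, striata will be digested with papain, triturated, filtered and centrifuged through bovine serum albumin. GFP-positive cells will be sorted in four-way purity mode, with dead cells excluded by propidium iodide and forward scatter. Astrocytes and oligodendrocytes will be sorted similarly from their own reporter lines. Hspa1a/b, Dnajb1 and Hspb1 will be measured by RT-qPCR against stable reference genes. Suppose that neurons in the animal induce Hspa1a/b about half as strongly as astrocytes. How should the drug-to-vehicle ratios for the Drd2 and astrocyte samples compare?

The qPCR responds to every Hspa1a/b transcript in the tube, whichever cell made it and whenever it was made. So I first wonder whether glia, or glial fragments stuck to neurons, could supply the Drd2 signal. Suppose, for illustration, that astrocytes induce twentyfold and neurons tenfold from similar baselines. A 5% astrocytic contribution would move the neuronal ratio only to 10.5. If neurons did not respond at all, I would see about twofold, and nearly half the RNA would have to be astrocytic to give tenfold. Filtering, debris removal through albumin and purity-mode sorting make contamination on that scale unlikely. Measuring Aldh1l1 and Mbp in the neuronal fraction would readily expose it.

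I also wonder what happens after dissection. Papain digestion and trituration can induce heat shock genes, and existing transcripts can decay. Vehicle cells undergo the same handling, and any proportional change shared by the two treatments cancels. Added transcript does not cancel, however, and would compress the ratios. To erase the contrast, handling would need to roughly double the astrocyte vehicle baseline while sparing neurons. That is possible with a long, warm digestion, so it is the more credible concern. Still, both populations experience the preparation, and two hours of HSP90 inhibition should already have built up a large pool of message. I would expect some blurring of the magnitude more readily than a lost or reversed ranking. Comparing dissociated with snap-frozen vehicle striatum would show whether handling adds much.

I therefore expect both ratios to be clearly above one, with the Drd2 ratio roughly half the astrocyte ratio, or about one cycle less in ΔΔCt. The neuronal signal should reflect a real neuronal response, and glial carry-over should narrow the gap only slightly. I would treat the factor of two as approximate, keeping digestion brief and matched and the later steps cold.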